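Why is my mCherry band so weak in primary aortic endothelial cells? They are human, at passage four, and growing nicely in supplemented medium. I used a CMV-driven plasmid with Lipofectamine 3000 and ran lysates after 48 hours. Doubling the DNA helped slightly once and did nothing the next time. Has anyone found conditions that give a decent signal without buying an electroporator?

Plasmid expression in these cells appears limited by their defenses against cytosolic DNA as well as by uptake, which would explain why doubling the dose disappoints. Block the signaling kinases TBK1 and IKKε with 5 µM MRT67307, added just as you transfect. Keep your supplemented medium, and use only 2.5 µg plasmid per million cells. When you rinse off the complexes at 4 hours, **put fresh inhibitor back**, or you lose the effect. Remove it at 24 hours and harvest a day later. Expect roughly four- to fivefold more protein, and check against a no-drug well.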